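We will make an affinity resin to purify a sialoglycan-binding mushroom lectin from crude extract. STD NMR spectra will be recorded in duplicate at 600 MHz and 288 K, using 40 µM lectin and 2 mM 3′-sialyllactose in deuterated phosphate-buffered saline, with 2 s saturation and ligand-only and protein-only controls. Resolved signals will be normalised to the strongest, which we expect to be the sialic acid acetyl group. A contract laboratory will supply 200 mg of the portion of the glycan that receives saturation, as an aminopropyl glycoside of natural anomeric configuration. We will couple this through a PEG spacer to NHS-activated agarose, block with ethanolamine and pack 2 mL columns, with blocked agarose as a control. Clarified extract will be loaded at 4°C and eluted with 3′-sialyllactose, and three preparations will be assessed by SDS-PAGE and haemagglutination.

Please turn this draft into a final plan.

The NMR conditions look sound. A fiftyfold ligand excess suits the weak, rapidly exchanging binding typical of lectins, and your controls cover direct irradiation and protein background. Material is ample too, since a 2 mL column carries only tens of micromoles of activated groups and 200 mg supplies nearly 300 micromoles even of the trisaccharide. Sialidase in the extract could strip the resin, but cold loading makes that a lesser concern.

My main doubt is ordering only the portion that receives saturation. STD reports which protons lie near the protein, which need not identify everything required for binding. The acetyl singlet is easy to measure, whereas most galactose and glucose signals overlap, and hydroxyl contacts are invisible in D2O. Your map could therefore point to sialic acid alone even if galactose or the linkage supplies essential affinity. The spectra cannot reveal that, because the whole trisaccharide is present throughout.

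Such a loss would matter on the column. Dilute lectin must be captured in competition with soluble glycans in the extract, then stay bound through many volumes of wash. Dense ligand and multivalency might rescue a weak fragment, but I would not stake the synthesis on it, as the lectin could simply run through.

Competition returns at the assay. Enough 3′-sialyllactose to displace lectin from the resin will probably also keep it off red cells, so a successful preparation could appear inactive.

For the final plan, order the aminopropyl β-glycoside of intact 3′-sialyllactose, retaining the α2,3 linkage, and use the STD map to judge whether the glucose end is free for tethering. Couple, block, load and elute as drafted, alongside the control column. Dialyse the eluates thoroughly against assay buffer before haemagglutination, and assess the three preparations as planned.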